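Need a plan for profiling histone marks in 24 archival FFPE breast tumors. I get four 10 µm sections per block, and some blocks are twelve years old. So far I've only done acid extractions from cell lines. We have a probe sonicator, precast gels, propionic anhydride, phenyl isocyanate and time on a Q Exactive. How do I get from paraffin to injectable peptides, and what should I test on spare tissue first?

Use hot SDS extraction followed by in-gel digestion, since acid extracts crosslinked histones poorly.

1. Dewax with three or four xylene washes and rehydrate through graded ethanol. Macrodissect first if tumor content is low.
2. Sonicate in 200 µL of 20 mM Tris, pH 7.4, with 2% SDS. Heat at 95 °C for 45 minutes, then 65 °C for four hours, and clarify.
3. Measure protein by BCA, run 20 to 50 µg, and excise the 10 to 20 kDa region.
4. Destain, propionylate near pH 8, wash thoroughly and digest overnight with trypsin.
5. Extract with 50% then 100% acetonitrile, omitting formic acid, which impairs labeling. Dry and resuspend in 10 µL of 100 mM TEAB. In a hood, add 3 µL of fresh 5% (v/v) phenyl isocyanate in acetonitrile and incubate for 90 minutes at 37 °C. The 1% stock used for in-solution digests can leave gel-extracted peptides partly unlabeled.
6. Acidify, dilute the acetonitrile, desalt on C18 and run a 60 to 90 minute gradient.

First, process old and recent spare blocks in duplicate beside your cell line histones, ideally with matched frozen tissue. Check yield, labeling completeness (search with N-terminal phenyl isocyanate as a variable modification) and reproducibility, and whether two sections suffice, leaving two in reserve. If yield is poor, extend sonication and heating.

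Randomize block ages across batches, and treat H3K18 and H3K79 methylation cautiously because fixation can inflate them. Search for formylation too, which sits just 0.036 Da below dimethylation.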